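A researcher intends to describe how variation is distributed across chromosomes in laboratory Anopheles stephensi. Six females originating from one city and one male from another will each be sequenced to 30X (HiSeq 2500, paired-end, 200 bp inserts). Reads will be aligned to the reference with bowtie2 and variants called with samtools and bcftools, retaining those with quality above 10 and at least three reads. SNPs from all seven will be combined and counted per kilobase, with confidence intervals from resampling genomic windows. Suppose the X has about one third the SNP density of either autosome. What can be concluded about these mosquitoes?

Your comparison assumes that variants are about equally detectable on the X and the autosomes, and the obvious difference is the male. His single X will have about 15X coverage. That is still well above your three-read threshold, and because he is hemizygous, essentially every read at a variant site carries the variant. Detection should be about as good as for an autosomal heterozygote at 30X. The six females have full coverage on both.

You also sample 13 X chromosomes against 14 copies of each autosome, which lowers the expected SNP count by only about 2 to 3% in a simple neutral population. Coming from another city, the male may contribute more than his share of private variants, but he still supplies one X. Even halving his contribution could not produce a threefold gap.

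The other thing that might not cancel is callable sequence. Repeats and assembly gaps can differ between chromosomes, and your permissive filters will admit some false calls. To explain the result, though, about two thirds of the X would have to be uncallable relative to the autosomes, or most autosomal calls would have to be false. Neither is likely at this depth. Dividing by callable bases is a sensible way to refine the ratio.

You can conclude that these mosquitoes really do have much lower SNP density on the X, roughly a third of the autosomal level. That is below the three quarters expected from chromosome numbers alone under neutrality and an equal sex ratio, but it does not identify a cause. Colony bottlenecks, selection on the X and autosomal inversions could all contribute. The counts also include fixed differences from the reference, and the window intervals describe these seven genomes, so keep the claim to this laboratory material rather than wild An. stephensi.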